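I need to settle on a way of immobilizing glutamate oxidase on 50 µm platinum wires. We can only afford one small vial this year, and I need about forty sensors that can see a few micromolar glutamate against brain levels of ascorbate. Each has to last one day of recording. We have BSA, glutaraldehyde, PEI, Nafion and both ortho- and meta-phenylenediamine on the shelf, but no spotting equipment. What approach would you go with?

I would hand-coat with BSA and glutaraldehyde, then electropolymerize meta-phenylenediamine, which rejects ascorbate well. Entrapment from a bath wastes too much enzyme.

Freeze the enzyme in single-use aliquots. For each batch, mix about 5 µL containing 0.1 to 0.5 U/µL enzyme, 1% BSA and 0.125% glutaraldehyde, added last. Touch each clean tip to the droplet five times, drying between coats, and cure for two to three days.

The day before recording, deposit from fresh, deoxygenated 5 mM meta-phenylenediamine in PBS at +0.7 V versus Ag/AgCl for 15 minutes. Calibrate with 5 µM glutamate steps and 250 µM ascorbate, aiming for at least 100:1 selectivity, and include BSA-only wires for subtraction.

Try four sensors first. If sensitivity is low, predip in 1% PEI to improve loading. Skip Nafion, which also repels glutamate.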